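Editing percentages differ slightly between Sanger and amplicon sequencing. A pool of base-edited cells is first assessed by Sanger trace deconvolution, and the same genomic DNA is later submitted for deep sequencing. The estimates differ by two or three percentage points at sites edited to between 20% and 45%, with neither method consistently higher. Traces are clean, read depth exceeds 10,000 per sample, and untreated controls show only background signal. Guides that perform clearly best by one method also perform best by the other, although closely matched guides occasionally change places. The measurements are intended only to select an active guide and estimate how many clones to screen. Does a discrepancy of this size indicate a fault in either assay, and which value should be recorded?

No, a difference of two or three percentage points is good agreement and suggests that both assays are working. Record the amplicon sequencing value, since it counts individual reads and resolves alleles, and keep the Sanger estimate alongside it, labeled by method.

Sanger peak heights vary with sequence context, and separate PCRs sample the genomic DNA slightly differently. That readily explains the scatter, and guides that swap places should be treated as tied. Nothing needs repeating.

1. Choose among the best guides by the fraction of reads carrying the intended edit without unwanted bystander changes, using predicted specificity to break ties.
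2. Estimate clone numbers from that fraction, remembering that it describes alleles rather than cells. At 30% editing of a diploid locus, independent editing would give about 42% heterozygous and 9% homozygous clones. Editing tends to cluster in well-transfected cells, so homozygotes are often more common and heterozygotes rarer than this predicts.
3. Allow a margin. At 9%, screening 32 clones gives about a 95% chance of at least one homozygote, while about 70 gives the same chance of three. Pick more if the locus has extra copies or bystander edits are frequent.

Sanger alone is sufficient for future guide comparisons in this range. Save deep sequencing for editing below about 5% or for determining which edits share an allele.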